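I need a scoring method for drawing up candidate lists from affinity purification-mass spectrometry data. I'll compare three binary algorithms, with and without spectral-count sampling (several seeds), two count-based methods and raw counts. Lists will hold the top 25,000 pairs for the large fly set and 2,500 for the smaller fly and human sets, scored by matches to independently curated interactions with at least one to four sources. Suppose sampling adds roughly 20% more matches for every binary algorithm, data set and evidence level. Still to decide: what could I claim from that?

I could claim that spectral-count sampling improves all three binary algorithms, recovering roughly 20% more curated interactions in candidate lists of the sizes tested, in both fly and human data. That would justify using sampling whenever I draw up a list with one of these algorithms.

The comparison is direct. Each algorithm is tested against itself, with the same purifications, reference set and list length. At a fixed length, 20% more matches means that precision and recall against the reference both rise by a factor of about 1.2. The gain is relative, so 500 matches would become about 600. Incomplete curation lowers the match counts for both versions, and the repeated seeds will show how much variation to quote around the gain.

Could the choice of 25,000 and 2,500 have produced the advantage? Performance curves can cross, so a cutoff matters when methods are close or when it is picked after seeing which one wins. Here the lengths are set beforehand and shared by the methods being compared. An accident of cutoff would have to favour sampling by about the same amount for three algorithms in three data sets of differing size, which is implausible. The gain also holds for the best-supported interactions. Its size may differ at other depths, and must vanish once a list includes every pair, but I am choosing a method for lists near the top of the ranking, which is what this measures. I will state the cutoffs and keep them.

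The count-based methods and raw counts will take their places from their own match totals in the same table, and I will use whichever method leads. For the write-up: “Spectral-count sampling increased recovery of curated interactions among the top 25,000 or 2,500 pairs by roughly 20% for every binary algorithm, data set and evidence threshold tested.”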